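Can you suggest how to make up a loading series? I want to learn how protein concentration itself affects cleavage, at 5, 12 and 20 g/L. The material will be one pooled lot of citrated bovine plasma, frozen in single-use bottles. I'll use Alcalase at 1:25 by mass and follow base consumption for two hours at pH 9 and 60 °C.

Differences between animals would be most people's first concern, but a single pool disposes of that. Think instead about drawing different amounts from a stock that contains more than your variable. The extra ingredients are dosed too, and if they hinder the reaction, more sample can perform worse. People preparing nanopore libraries reportedly run into this when they add extra DNA and, with it, too much of an inhibitory buffer.

Your equivalent of that buffer is the plasma's small-solute fraction. With water dilution alone, you would see hydrolysis decline at high loading and wrongly attribute it to protein. Using less sample is no escape here, since the 5 g/L run is itself suppressed by about a third.

Start by reserving some plasma and putting the rest in 14 kDa dialysis tubing in cold distilled water. Keep changing the water until it stays close to 1 µS/cm. Assay the protein again, because its concentration will have moved, and only then calculate your three dilutions and enzyme doses. Include the reserved plasma at 5 and 20 g/L to measure the gap. The dialysed series should give about 19% hydrolysis at every loading.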